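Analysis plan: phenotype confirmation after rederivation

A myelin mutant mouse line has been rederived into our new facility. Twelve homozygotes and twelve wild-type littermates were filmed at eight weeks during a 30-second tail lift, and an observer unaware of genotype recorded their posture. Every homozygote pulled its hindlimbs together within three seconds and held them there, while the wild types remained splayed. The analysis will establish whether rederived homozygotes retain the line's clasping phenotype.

Analyse the existing 30-second observations as a standard clasping test. Each mouse will contribute one outcome, clasping present or absent. We will give the proportion for each genotype with an exact 95% confidence interval and compare the groups by Fisher's exact test.

Brief lifts become unreliable when impairment is mild, because such animals may remain spread for a minute or two and narrow only afterwards. A negative result in that setting calls for a continuous six-minute film, with hindlimb angles taken at 1–2 and 4–5 minutes. Here the homozygotes closed within three seconds, so the sign we set out to confirm has already been captured. Longer suspension would impose stress without altering the answer, and none is planned.

The report will state the age, the test duration and the immediate onset, which is consistent with severe impairment. Wild types will be described as showing no clasping within 30 seconds. Because clasping has several possible origins, any claim about peripheral nerve function will require rotarod and nerve conduction evidence.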